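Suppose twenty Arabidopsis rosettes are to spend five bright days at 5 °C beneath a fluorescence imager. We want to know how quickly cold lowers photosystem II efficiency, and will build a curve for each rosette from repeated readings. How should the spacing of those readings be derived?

Usually spacing follows the kinetics, which assumes that readings leave plants unchanged. But each delivers a saturating pulse, and preliminary evidence suggests that measuring more often than hourly substantially inhibits chilled Arabidopsis, for unknown reasons. Thus:

Observed change = change without daytime readings + schedule effect.

Matched rosettes chilled simultaneously, without daytime pulses or dark periods, supply the first term. Subtracting their changes in predawn Fv/Fm, final ΦPSII and size estimates the second. Begin hourly. If subtraction reveals a penalty, try wider spacing and retest. Adopt closer spacing only if it shows none.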